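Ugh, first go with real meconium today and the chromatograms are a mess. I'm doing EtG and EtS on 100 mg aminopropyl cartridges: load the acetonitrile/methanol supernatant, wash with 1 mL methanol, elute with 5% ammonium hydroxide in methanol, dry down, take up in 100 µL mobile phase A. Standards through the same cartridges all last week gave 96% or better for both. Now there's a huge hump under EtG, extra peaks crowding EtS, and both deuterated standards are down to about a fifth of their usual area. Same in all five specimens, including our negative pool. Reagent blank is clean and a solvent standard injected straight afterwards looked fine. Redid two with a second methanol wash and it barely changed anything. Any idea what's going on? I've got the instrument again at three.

Most likely, ammonia in methanol is eluting acidic meconium components such as bile acids, steroid sulfates and pigments with your analytes, suppressing ionisation. They bind by ion exchange and survive methanol washes, which standards can't reveal. Your clean blank and good standard largely clear the reagents and instrument. Matrix could also be overloading the 100 mg bed, causing breakthrough.

Before three, I'd change the selectivity. Run spiked negative pool in this order, with fresh solutions:

1. Condition with 1 mL methanol, then 1 mL of 1% aqueous formic acid. Load, wash with 1 mL methanol and vacuum dry for 3 minutes.
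2. Elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. With acetonitrile, EtG and the interferences stay bound.
3. Wash off interferences with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Dry for 3 minutes.
4. Elute EtG into another vial with 1 mL of 3% formic acid in methanol.
5. Evaporate separately under nitrogen at 50 °C, since mixing them wet forms ammonium formate, which suppresses the signal. Combine in 100 µL of 0.1% aqueous formic acid.

The split may vary with sorbent brand, so analyse the load and washes too. If the acid wash contains EtG, reduce its strength or volume. If you find analyte in the load, halve the sample or use a 500 mg bed with scaled volumes.

Also prepare one pool extract the usual way, adding the deuterated standards only at reconstitution, and inject it first. Areas still near a fifth mean suppression, normal areas mean extraction loss, and anything between means both.

If time is short, spin an existing extract hard and dilute it fivefold in mobile phase A. Internal standard areas falling much less than fivefold confirm suppression, and dilution may be enough if you have sensitivity to spare. End each run with a long high-organic flush so that late material doesn't land in the next injection.

Choose by signal to noise and ion ratios at your cutoff, even at some cost in recovery, and calibrate in matrix. If the extract is still dirty, pass it through conditioned C18 in 0.5 mL of 0.1% aqueous formic acid, rinse with another 0.5 mL, and concentrate both together. Failing that, try a polymeric anion exchanger, checking EtS carefully because it can be hard to elute from strong ones.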